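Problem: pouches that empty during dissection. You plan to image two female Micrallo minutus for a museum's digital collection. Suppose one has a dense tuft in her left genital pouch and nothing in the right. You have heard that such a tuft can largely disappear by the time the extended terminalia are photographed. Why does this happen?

Explanation: The tuft consists of loose setae, and a packed pouch does lose most of them when the final segment is extended. In all likelihood the extension forces them out, although the handling or currents that go with it may dislodge them too. They resemble the male's thick, readily shed genital setae and are more likely to have been left by a mate than grown by the female.

Check: Before any brushing or flushing, photograph both pouches with the tip retracted. Repeat the views after moving the preparation in fluid, then after slow extension. Tally the freed setae at each stage.

Action: Your best first attempt is to record the tuft ahead of whichever step releases it and catch what emerges. Label vials by side, and keep equipment used on males away from these dishes. Compare the setae with both sexes for length, thickness and shape, and inspect the lining for sockets.

The pouches are symmetrical despite their different loads. Archive both states, and catalogue this female as having matching pouches with only the left one filled.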